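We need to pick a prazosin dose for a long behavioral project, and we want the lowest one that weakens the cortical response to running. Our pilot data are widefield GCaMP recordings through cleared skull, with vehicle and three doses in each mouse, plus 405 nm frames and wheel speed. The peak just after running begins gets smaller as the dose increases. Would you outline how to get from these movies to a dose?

Most people would correct with the 405 nm frames and fit peak height against dose. That could select a dose for its effect on blood vessels. With the skull in place, locomotion can cause a sharp rise and a lingering fall in fluorescence that is independent of calcium. Violet and blue light differ in absorption and penetration, so the correction may miss it. Prazosin also changes vascular tone, so the artifact need not be constant across doses.

First, and most importantly, give vehicle and every dose to mice expressing only GFP. Keep their expression pattern, surgery, optics, and wheel experience the same as in your pilot. Untreated controls would not answer the question.

Second, run identical code on both cohorts, correction included. Express signals as ΔF/F = (F − F0)/F0, using pre-run fluorescence for F0. Compare onset-aligned regional averages within speed bins, since the drug may alter running.

Third, look for residual GFP signal in early and late windows at every dose. Flat traces justify your correction. If you adjust it using these controls, validate it on held-out mice.

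Fourth, calculate D = GCaMP response − GFP response for each treatment, and then D(dose) − D(vehicle). Bootstrap mice, then onsets within mice. Provided vehicle D is clearly positive, choose the lowest dose that convincingly reduces it. Allow a margin, because unequal brightness and background make D approximate.

Fifth, confirm that dose with spike recordings or somatic two-photon imaging, again with movement matched.

For the long project, consider glass windows in both cohorts. They largely abolish the fast artifact, but you will still need controls for the slow decline. The evidence for this problem comes from one research group, so your GFP cohort is the real test. Until it is recorded, you can say that prazosin reduces the fluorescence peak, with the neural effect still unknown.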